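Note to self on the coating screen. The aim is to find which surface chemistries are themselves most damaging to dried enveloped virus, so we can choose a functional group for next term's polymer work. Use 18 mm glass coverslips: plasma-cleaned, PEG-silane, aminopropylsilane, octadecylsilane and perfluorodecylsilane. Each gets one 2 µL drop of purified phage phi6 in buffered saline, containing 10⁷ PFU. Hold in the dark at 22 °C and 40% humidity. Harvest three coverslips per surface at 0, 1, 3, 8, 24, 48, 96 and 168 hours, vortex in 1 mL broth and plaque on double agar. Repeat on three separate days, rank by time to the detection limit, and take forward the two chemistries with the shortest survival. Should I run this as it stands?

I have plenty of range: 10⁷ PFU in 1 mL gives about six logs, assuming I plate 100 µL. Adsorption to the amine or hydrophobic coatings could mimic killing, although the time zero samples will expose at least the immediate losses. Time to the detection limit is coarse with such wide late intervals, but I can fit decay rates from the same data.

What bothers me more is whether the virus meets the coating. A dried drop test measures persistence on a contaminated object, where the residue is legitimately part of the answer. I want the effect of a functional group, which requires contact. Assuming ordinary saline at 9 g/L, each drop leaves 18 µg of salt, or about 0.008 mm³. Over an assumed 2 mm² footprint, that averages 4 µm deep, while phi6 is roughly 85 nm across. Much of the virus could sit in residue without touching the silane.

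Would that at least affect every surface equally? I can't count on it, because these coatings span nearly the whole range of wettability. The drop will spread and dry quickly on plasma-cleaned glass, but bead up and dry slowly on the octadecyl and fluorinated surfaces. That changes both the time spent in concentrating brine and the thickness of the deposit, either of which can alter envelope survival. So I risk ranking drying behaviour, and three repeat days would simply reproduce the confound. I can't even predict its direction, since residue can shelter virus as well as damage it.

I'm confident this design cannot isolate chemistry, so I won't run it as written. I'll first pilot a version with the phage in dilute volatile buffer, such as ammonium acetate, confirming that enough survives drying. I'll also confine the inoculum to the same wetted area on every coating, so that drying is comparable before I rank anything.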